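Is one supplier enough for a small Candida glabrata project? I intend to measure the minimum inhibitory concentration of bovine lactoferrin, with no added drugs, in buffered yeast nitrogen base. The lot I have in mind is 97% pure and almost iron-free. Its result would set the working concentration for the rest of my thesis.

Use two. Although iron loading removes measurable activity, being pure and iron-free doesn't guarantee potency. Highly purified lactoferrin can remain about eight times weaker than identically depleted dairy powder, and nobody knows why.

Run your lot beside another source, ideally a proven one, in your strain and medium. If measurable endpoints agree within replicate variation, record the lot and continue. If they clearly differ, assay untreated, depleted and iron-loaded portions of both together, remeasuring protein and iron, to distinguish iron effects from source effects. Pick your thesis lot by its measured inhibition.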